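When does subtracting a control remove the answer? In light-driven disinfection, bare roughened plastic takes many bacteria out of suspension, probably because they stick. Plastic coated with a fluorinated photosensitizer removes few in darkness, so subtracting the bare result understates killing.

In mice, tagging pain-activated neurons soon after an injection also tags those responding to handling and the needle. Saline controls then count high, and the contrast narrows. In both cases, the reference generates the very signal being measured.

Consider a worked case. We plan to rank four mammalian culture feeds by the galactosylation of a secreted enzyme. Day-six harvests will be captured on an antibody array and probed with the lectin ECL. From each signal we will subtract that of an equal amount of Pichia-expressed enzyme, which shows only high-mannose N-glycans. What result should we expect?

The yeast enzyme, like the plastic and the saline, is trusted for what it lacks. Yet such protein can bind the galactose lectins ECL, GSL-1 and EEL, and its ECL signal can exceed a galactosylated form's. Mannose cross-reactivity is the suspected cause. The feeds would keep their order, but all could score near or below zero and be rejected.

Results vary between laboratories, so first compare the yeast enzyme with buffer-only spots. A needle response fades with waiting, but here each sample needs its own baseline, as the coated plastic does. Treat part of each harvest with β1-4-galactosidase, verify removal independently, and recheck capture. Rank feeds by the signal lost relative to a mock digest.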